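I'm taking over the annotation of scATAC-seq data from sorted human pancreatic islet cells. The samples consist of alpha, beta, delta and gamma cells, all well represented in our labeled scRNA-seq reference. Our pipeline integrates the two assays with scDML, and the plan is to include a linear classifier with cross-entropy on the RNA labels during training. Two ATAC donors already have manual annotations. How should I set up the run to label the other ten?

Adding an RNA-label loss is something I would normally question. With most deep integration methods it doesn't clearly improve ATAC labels, and with GLUE it makes them worse. About half of methods also become surer of their wrong answers on types found only in the ATAC data.

Our method is scDML, though, and scDML gains substantially from this loss. All four sorted types are in the reference too, so there is no ATAC-only population to be overconfident about. The plan suits this job, and I just need to carry it out properly.

I'll begin by filtering low-quality cells and doublets from both assays. From the ATAC fragments I'll compute gene activity scores, then restrict both matrices to shared genes and normalize them as the pipeline expects.

Next I'll train scDML with the classifier attached to the latent space. The total loss is scDML's own loss plus a weight times the cross-entropy, with that second term calculated on RNA cells only. I'll use the pipeline's usual nonzero weight. The manual ATAC annotations stay out of training so that they remain a fair check.

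After training, I'll fit a 30-nearest-neighbor classifier to the RNA coordinates and use it to call every ATAC cell.

For routine quality control, I'll calculate recall for each of the four types in the two annotated donors and average those values. That keeps abundant alpha and beta cells from hiding errors in delta and gamma cells. Repeating the run with a few seeds will show me whether the calls are stable.

Finally, I'll look at accessibility around known islet markers in the other ten donors, and save the weight and seeds alongside the labels.

Nothing here calls for a redesign. I'll run scDML with the label loss switched on.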